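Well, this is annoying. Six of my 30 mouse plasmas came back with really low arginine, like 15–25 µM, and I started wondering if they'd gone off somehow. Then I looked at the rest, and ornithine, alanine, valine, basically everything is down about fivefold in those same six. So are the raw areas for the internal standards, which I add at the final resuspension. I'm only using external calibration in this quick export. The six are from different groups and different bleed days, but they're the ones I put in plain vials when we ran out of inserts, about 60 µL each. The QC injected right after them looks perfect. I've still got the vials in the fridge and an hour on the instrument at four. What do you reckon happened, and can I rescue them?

I reckon the needle barely reached the liquid. In a plain 2 mL vial, 60 µL is only a shallow film, so those six probably got partial injections. Internal standards added at resuspension fell too, which argues against degraded plasma, and the good QC clears the instrument. They should be rescuable.

1. Before four, reprocess using analyte to internal standard ratios for both calibrators and samples. If the six fall into line, that supports short injections, and the results may already be usable where the peaks are strong.
2. Mix the capped vials, spin the liquid down if you can, and transfer it to borrowed inserts or tapered vials, or a conical plate your autosampler accepts. Check for bubbles at the bottom. Avoid lowering the needle by guesswork.
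3. At four, inject one affected sample first. Internal standard areas returning to normal confirms it. Follow with a QC and as many others as fit, queuing the rest for later if necessary.

If there is too little liquid, add a measured volume of resuspension solvent without internal standard, since the ratios survive dilution. If the areas stay low after transfer, use the ratios where signal is adequate, or prepare fresh extracts from spare plasma. Don't simply multiply by five, because each short injection will have differed.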